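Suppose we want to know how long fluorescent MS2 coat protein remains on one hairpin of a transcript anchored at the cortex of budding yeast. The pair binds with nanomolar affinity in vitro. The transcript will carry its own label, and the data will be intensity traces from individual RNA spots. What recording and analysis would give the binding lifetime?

Affinity is a ratio, Kd = k_off/k_on, so it cannot fix the lifetime, 1/k_off. Tandem PP7 protein, also nanomolar, stays about 3.6 s on membrane-anchored mRNA in U-2 OS cells; yeast MS2 needs its own measurement.

Visits falling between frames go unrecorded, so label sparsely, try 100 ms exposures and ensure visits span several frames.

Signal loss combines dissociation, bleaching and tracking dropouts. Therefore confirm the RNA persists, vary laser power and test a weaker hairpin. If power changes nothing and the weaker hairpin shortens visits, report mean on-time as approximate residence time. If stronger light shortens them, dim it and report a lower bound.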